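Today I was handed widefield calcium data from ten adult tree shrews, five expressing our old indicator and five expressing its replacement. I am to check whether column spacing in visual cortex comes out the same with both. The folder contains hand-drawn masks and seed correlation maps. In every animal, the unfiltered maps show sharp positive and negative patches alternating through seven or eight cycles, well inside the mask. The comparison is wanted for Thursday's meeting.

Could the masks be setting the wavelength? That happens when a broadly correlated map forms a plateau, leaving the wavelet little to fit except its edges. Here both groups show many cycles away from the boundary, even before filtering, so there is real periodicity to measure. A uniform-map control would add little.

I will go ahead with the ordinary Morlet fit, bracketing the visible repeat distance, and average the best local wavelengths within each shrew. Then I will compare indicators across animals and report the difference with its confidence interval.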